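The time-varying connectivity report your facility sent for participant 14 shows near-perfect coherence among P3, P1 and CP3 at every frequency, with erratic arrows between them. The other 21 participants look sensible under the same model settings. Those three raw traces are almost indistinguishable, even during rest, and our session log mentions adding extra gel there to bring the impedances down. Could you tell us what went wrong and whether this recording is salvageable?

This is almost certainly a gel bridge. The extra gel probably joined P3, P1 and CP3 electrically, so they recorded essentially one signal. That explains the coherence at every frequency, and the arrows are erratic because the model cannot tell which of three nearly identical channels is doing the predicting. The recording is probably salvageable, although the separate signals at those sites cannot be recovered.

To confirm it, subtract each pair of raw traces. Bridged pairs give an almost flat difference compared with other equally spaced neighbours. MNE-Python's compute_bridged_electrodes function can screen the whole cap. Check the beginning, middle and end of the session, since gel can spread, and any data recorded before the top-up may be unaffected.

I would replace the three channels with their average, or keep just one, and refit the model. If you use an average reference, recompute it after that step. Please disregard the whole current connectivity report for this participant, because the channels are fitted together and the instability can affect other links. For group comparisons, apply the same reduction to the other 21 participants, since directed estimates depend on which channels are included. Then check that participant 14's results are stable across halves of the data, and run the group analysis with and without them.

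Avoid interpolating the channels for connectivity, as that creates combinations of existing signals and brings back the redundancy. Interpolation is reasonable for ERP or power maps. If your hypothesis depends on distinguishing these three sites, exclude participant 14 from that analysis or record them again.

In future sessions, part the hair and gently abrade the scalp before adding more gel, and run a bridge check before starting. Bridged electrodes often show excellent impedances, so the usual check won't catch them.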